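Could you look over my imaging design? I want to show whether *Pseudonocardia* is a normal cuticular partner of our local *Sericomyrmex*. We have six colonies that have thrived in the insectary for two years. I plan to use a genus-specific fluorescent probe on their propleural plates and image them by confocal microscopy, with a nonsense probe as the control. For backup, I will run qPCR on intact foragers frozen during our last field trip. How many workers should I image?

Change the source of the workers before choosing a number. Two years indoors is long enough to acquire cuticular *Pseudonocardia*, and those cells would fluoresce convincingly and pass your control. Strain stability in captive *Acromyrmex* cannot be assumed for your genus. The qPCR would not settle it either, because intact foragers may contain nearly identical gut *Pseudonocardia*.

1. Fix newly emerged workers and foragers as you excavate, and preserve nestmates for DNA.
2. Image their plates and any blooms elsewhere. Run qPCR on plates and guts separately, alongside blanks and a known wild carrier.
3. Favor more nests over more nestmates. With reliable detection and no positives in n independent nests, the 95% prevalence ceiling is 1 − 0.05^(1/n), or about 26% for ten.
4. Claim natural carriage only if field cuticles are consistently positive. If only insectary cuticles light up, report probable laboratory acquisition and absence from the wild population and surfaces examined.

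Until then, the status is unknown. Acquisition rates are also unknown, so keep some of the new colonies and image them again next year.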